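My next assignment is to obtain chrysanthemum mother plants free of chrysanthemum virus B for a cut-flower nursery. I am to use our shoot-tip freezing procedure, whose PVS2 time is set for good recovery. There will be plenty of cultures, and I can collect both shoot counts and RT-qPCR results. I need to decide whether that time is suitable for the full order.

Shoot counts tell me which tips can grow, and a growing tip may still be infected. I therefore cannot approve our exposure from recovery alone.

The warning I know comes from potato, where virus S remains after ordinary or shortened PVS2 exposure and freezing. Ribavirin or heat before ordinary freezing does give clean potato plants. Freezing after 135 minutes occasionally does too, but that rests on a handful of plants and loses at least 95% of tips. None of this establishes what chrysanthemum will do, and our present time may be perfectly adequate.

I should check that first. I will test regenerants at three months, retest the negatives after three months in the greenhouse, and divide confirmed clean plants by tips frozen. Heavy losses will not count as evidence of a cure.

If none is clean, pretreatment is worth a trial, with chrysanthemum's tolerance checked. A longer exposure would be only an experiment alongside our normal one. I will pilot the existing time and use it for the order if it gives lasting negatives.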